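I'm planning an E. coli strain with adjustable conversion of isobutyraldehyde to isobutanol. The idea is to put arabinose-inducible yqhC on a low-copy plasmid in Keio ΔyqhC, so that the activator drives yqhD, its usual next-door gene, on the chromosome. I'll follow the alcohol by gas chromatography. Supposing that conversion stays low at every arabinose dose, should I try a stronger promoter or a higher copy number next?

Best answer: Your design assumes that knocking out one component left the rest of the circuit usable. Components often share structure, so a mutation can remove more than its label says, and you end up blaming the whole failure on the part you meant to remove. Protein biochemists meet this pattern with the lipid pump Drs2p. Its customary inactivating mutation also sharply cuts the yield of both subunits, possibly because they associate less well.

Here you would be blaming too little YqhC, when the enzyme gene itself is broken. The Keio strain, JW5849, has lost the beginning of yqhD along with yqhC. No dose of activator can repair that, so a flat response would tell you nothing about your plasmid or about regulation.

Change the host. First match the homology arms of the Keio construction primers to the parent sequence, to see exactly what was replaced. Then return to the parent and delete only an internal part of yqhC, keeping yqhD and the whole intergenic region. Flipping the cassette out of the old strain won't bring the DNA back. Sequence the new junctions and repeat the titration with your original plasmid, which should now have a working target to switch on.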